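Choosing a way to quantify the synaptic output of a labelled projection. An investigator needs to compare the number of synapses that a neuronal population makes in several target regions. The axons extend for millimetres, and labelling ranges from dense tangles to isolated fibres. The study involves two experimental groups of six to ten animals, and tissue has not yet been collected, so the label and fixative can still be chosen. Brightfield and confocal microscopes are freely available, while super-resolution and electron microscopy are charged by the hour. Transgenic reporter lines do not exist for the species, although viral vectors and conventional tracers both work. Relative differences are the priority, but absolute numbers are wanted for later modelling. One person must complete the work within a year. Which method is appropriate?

I would label the projection with an AAV expressing membrane GFP and tagged synaptophysin, count boutons stereologically, and calibrate a subset by electron microscopy.

Allow three to four weeks for expression, then perfuse with 4% paraformaldehyde and 0.1% glutaraldehyde. Use the optical fractionator on confocal stacks, counting blind, with roughly ten sections and 200 boutons per region per animal. This handles tangles without tracing. Normalise to labelled neuron number, since injections vary.

For absolute numbers, measure synapses per bouton by serial EM in about three animals per group, sampling dense and sparse regions. Reserve those sections at the outset.

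If expression is poor, use BDA with DAB and brightfield, which is permanent and suits EM. Pilot two animals through the whole procedure first.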